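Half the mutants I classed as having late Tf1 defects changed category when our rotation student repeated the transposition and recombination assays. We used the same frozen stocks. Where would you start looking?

I'd start with the raw scores and controls from both runs. A late defect is defined by two cutoffs, low transposition and retained recombination, so modest variation can reclassify many borderline strains.

1. Check scoring first by having both of you score both sets of images blind, relative to wild type and the integrase and protease frameshifts. If the switchers sit near a cutoff, use measured frequencies and allow an intermediate category.

2. If controls shifted or most strains moved the same way, compare methods. Look at thiamine carryover, induction time, temperature, replica density and the G418 and 5-FOA batches. Changes confined to transposition point toward the 5-FOA step. Agree on one protocol and share media.

3. If strains moved in both directions, suspect variation between transformants, such as plasmid copy number or rearrangement. Use four independent transformants each.

4. If a few changed dramatically, check their identity by PCR and restreak from the freezer, since mix-ups and suppressors can both do this.

Then each assay three switchers, two stable mutants and the controls side by side, using the same coded transformants. Disagreement points to handling, while agreement implicates the earlier media or transformants. If patches remain ambiguous, measure resistant colonies per viable cell, and call a defect late only when it repeats. For those counts, set the recombination cutoff just below a stable, catalytically dead integrase control. Tf1 integrase promotes recombination even without catalysis, so the frameshift sets the bar too low.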